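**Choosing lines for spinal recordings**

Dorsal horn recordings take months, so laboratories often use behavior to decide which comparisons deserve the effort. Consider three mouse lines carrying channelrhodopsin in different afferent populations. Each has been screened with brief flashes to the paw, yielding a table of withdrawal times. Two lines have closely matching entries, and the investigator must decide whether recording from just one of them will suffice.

Such withdrawal times arise from a sudden, synchronized afferent volley, so they reflect the light's waveform as well as the neurons targeted. Matching lines may diverge under gradual stimulation.

Before excluding either, counterbalance flashes with at least seven linear 15 s ramps per mouse. Use one slope throughout, tuned to make the quickest line withdraw in about 1–2 s, and censor nonresponses. Compare each animal's median and its trial-to-trial variability (SD/mean) across lines. A difference in either argues for recording from both. Evidence across lines is limited, so check each pair.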